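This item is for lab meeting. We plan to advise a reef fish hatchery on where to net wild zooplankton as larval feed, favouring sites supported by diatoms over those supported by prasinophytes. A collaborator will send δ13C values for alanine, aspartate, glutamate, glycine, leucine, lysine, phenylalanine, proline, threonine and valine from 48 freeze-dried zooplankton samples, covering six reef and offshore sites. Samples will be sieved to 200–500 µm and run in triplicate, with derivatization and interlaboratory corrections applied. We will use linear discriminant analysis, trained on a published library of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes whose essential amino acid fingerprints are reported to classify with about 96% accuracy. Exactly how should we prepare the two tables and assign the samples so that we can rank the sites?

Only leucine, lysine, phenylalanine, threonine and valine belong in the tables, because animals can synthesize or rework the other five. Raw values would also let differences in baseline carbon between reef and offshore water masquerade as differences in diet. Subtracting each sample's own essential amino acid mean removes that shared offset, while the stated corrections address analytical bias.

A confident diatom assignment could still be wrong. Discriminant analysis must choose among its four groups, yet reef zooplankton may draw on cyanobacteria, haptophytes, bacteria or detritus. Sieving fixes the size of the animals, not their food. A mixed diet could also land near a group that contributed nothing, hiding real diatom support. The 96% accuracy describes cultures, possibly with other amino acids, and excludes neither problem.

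The choice of amino acids deserves a closer look, because the whole recommendation rests on one contrast. Do diatoms still differ from prasinophytes when only these five are used? The zooplankton list omits isoleucine, and trimming the library to match would discard whatever it contributes. Logic cannot say how much that is, but experimental evidence, limited so far, shows that its loss can merge exactly this pair.

The collaborator should supply isoleucine before any site is ranked. Each table should then hold triplicate-averaged or culture values for isoleucine, leucine, lysine, phenylalanine, threonine and valine, centred within each row on the mean of all six. Remove the same redundant column from each, fit the library alone, and project the zooplankton. Order the sites by their excess of diatom over prasinophyte assignments, excluding samples remote from all four groups.

A cross-validated confusion matrix for each panel, inspected for this particular pair, will reveal the problem using the library alone. If five acids fail and the sixth cannot be recovered, the hatchery should receive no ranking. With six, confidence is moderate that large contrasts between sites will be resolved.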